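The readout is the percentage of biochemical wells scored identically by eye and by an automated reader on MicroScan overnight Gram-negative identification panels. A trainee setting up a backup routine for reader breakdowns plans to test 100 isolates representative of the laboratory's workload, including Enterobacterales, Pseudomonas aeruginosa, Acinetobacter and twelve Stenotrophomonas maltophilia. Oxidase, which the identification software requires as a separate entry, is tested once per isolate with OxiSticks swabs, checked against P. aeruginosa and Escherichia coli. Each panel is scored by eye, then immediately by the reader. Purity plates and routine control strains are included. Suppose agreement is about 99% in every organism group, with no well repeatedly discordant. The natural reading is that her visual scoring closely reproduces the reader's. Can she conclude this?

The claim I have to assess is narrow: her visual calls match the reader's on the same wells. These overnight panels use colour and growth reactions that can be read either way, so scoring by eye is within their intended use.

Could one reading influence the other? She scores first, so she can't copy the instrument, and the instrument makes its own optical measurements. It follows immediately, leaving little time for colours to drift.

Oxidase gives me pause. P. aeruginosa and E. coli are clear positive and negative controls, but they don't show how the swabs behave with S. maltophilia, which is traditionally listed as negative yet can test positive. An unexpected entry could send the software towards the wrong identification. Does that reach her readout, though? Oxidase is tested once, entered separately and shared by both methods, and it isn't one of the wells being compared. A wrong result could make both routes misname an isolate, but it wouldn't make her eye agree with the optics about a well's colour. It would matter for identification accuracy, which she isn't claiming.

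Next I wonder whether easy negatives inflate agreement, especially among the less reactive non-fermenters. At roughly thirty biochemical wells per panel, twelve S. maltophilia give about 360 comparisons, so 99% means only three or four disagreements. Even a few positive reactions per isolate would give dozens of positive wells, and regularly missing them would far exceed that allowance. One troublesome substrate would show up as a repeatedly discordant well, and there is none. Agreement within every group also rules out the Enterobacterales masking poor performance elsewhere.

Purity plates and control strains cover mixed cultures and faulty panels, and the isolates represent the work she would face during a breakdown. None of these concerns undermines the comparison.

Yes, on those results she can conclude that her visual scoring closely reproduces the reader's across this laboratory's workload. I'd have her go ahead as planned.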